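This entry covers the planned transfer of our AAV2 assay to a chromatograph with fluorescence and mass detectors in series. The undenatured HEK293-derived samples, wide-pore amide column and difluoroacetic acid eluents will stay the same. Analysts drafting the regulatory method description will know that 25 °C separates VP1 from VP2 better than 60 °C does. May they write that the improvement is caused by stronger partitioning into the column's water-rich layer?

They may offer it only as a candidate, since a change in protein conformation could also account for the better separation. Draft the section as follows.

1. State the effect without qualification. At 60 °C, overlap causes VP1 fluorescence to be integrated under VP2, approximately halving VP1:VP2 and sometimes inverting the ranking. At 25 °C, elution is later and resolution is close to baseline. This alone justifies the setting.

2. Specify 25 °C on the receiving instrument and require inspection of the VP1/VP2 valley. The overlap arises in the column, and a precision test can pass in spite of it.

3. Define apparent copy number as 60 times a peak's fluorescence area divided by the total for VP3, the minor peak after it, VP1 and VP2. The word "apparent" is needed unless responses are calibrated.

4. Describe the mass detector as confirming identity and ranking. It preserves both on a hot column, although heating raises its own VP1:VP2 ratio.

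Use this sentence in the submission: "The column is maintained at 25 °C to resolve VP1 from VP2 and limit misassignment of peak area."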